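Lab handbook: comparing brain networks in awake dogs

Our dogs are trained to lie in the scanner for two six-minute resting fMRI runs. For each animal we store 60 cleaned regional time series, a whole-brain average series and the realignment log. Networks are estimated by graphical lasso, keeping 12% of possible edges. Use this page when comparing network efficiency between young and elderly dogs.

Most people would first append the whole-brain average as node 61, trusting partial correlation to remove shared movement artifact. Expect that to leave motion dependence unchanged.

1. Fit x = a + b·g + e per region, with g the whole-brain average. Removing g beforehand does reduce motion dependence.
2. Give graphical lasso the residuals e. Alone, it stays motion-sensitive at about 5–25% density.
3. Keep an unregressed version, because regression can distort group differences.
4. Correlate efficiency with mean framewise displacement in both versions, since the evidence is limited and human.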